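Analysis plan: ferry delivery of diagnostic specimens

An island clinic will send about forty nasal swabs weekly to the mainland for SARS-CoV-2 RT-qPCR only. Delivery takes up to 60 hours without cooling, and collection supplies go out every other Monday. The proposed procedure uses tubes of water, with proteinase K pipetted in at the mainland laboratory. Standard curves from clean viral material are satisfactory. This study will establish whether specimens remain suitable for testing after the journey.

The procedure is amended so that the enzyme is dispensed before supplies leave the mainland. Later addition would leave RNA exposed to nasal RNases for 60 hours and require opening untreated specimens. Shelf life should be no obstacle, as proteinase K in water alone stays active through a two-week supply cycle.

Each tube will receive 20 µL of 20 mg/mL enzyme, brought to 1 mL with nuclease-free water. Returned tubes will remain shut through half an hour at 37°C and half an hour at 75°C before extraction. They will count as infectious until this heating is validated.

Stability is only lightly documented and is untested in hot conditions, so three analyses are specified.

1. Dilutions of new and two-week-old enzyme will digest BSA for one hour. Disappearance of the 66 kDa gel band will indicate activity.
2. New and aged tubes will receive intact virus at moderate and near-limit levels, with and without nasal fluid, since clean material can conceal degradation. After zero, one and three days at peak ferry temperature, loss relative to commercial RNA stabilizer will be calculated as 2^ΔCq, assuming ideal efficiency.
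3. Agreement with the established test will be assessed on paired patient swabs before results are released.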